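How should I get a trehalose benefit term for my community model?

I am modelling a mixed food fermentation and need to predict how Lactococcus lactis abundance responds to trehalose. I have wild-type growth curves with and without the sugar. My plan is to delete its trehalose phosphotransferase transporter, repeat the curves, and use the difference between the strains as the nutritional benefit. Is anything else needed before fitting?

A mutant's curve reflects sugar arriving by every route, and phosphotransferase transporters can cover for each other. Your knockout might keep eating trehalose, pushing the fitted benefit toward zero. Spend the deletion on the first dedicated enzyme without a likely backup, probably trehalose-6-phosphate phosphorylase here. Check that trehalose supports no growth over 72 hours. Then measure sensitivity separately by dividing the mutant's growth-curve area in broth with trehalose by its area without. A value clearly below one means inhibition would inflate your benefit term, so lower the dose or label the term as combining both effects.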